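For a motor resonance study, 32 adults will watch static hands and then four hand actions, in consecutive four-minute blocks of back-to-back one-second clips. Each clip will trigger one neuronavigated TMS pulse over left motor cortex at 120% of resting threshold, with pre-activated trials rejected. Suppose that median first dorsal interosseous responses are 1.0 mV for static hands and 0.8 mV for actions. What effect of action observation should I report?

Consider what the motor cortex experiences. One pulse per one-second clip, with no gaps, is suprathreshold stimulation at 1 Hz. Each block delivers 240 pulses, and five blocks deliver about 1,200 over twenty minutes. That is essentially a standard repetitive TMS protocol for reducing corticospinal excitability. The static baseline is sampled during the first four minutes, while depression is only starting to develop, and every action is sampled after hundreds more pulses. The effect can outlast stimulation by many minutes, so short pauses would not reset it.

Is that enough to matter? Responses to 1 Hz stimulation vary between people, but an average reduction of roughly 10 to 30% is plausible at this dose. Your 20% fall sits squarely in that range. Neuronavigation keeps the coil in place and trial rejection removes pre-activation, but neither prevents this change. Declining alertness during repetitive clips could add to it, again in step with the fixed order.

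Observation can sometimes suppress responses, for example when people must withhold imitation, but the usual effect in a muscle involved in the observed action is facilitation. Your numbers could reflect no observation effect, true suppression, or facilitation outweighed by cumulative depression. Plotting amplitude against pulse number may reveal drift, but cannot cleanly separate it from condition.

You should not report an effect of action observation from this design. You can say that responses were 20% lower in the later action blocks, confounded with order and most plausibly reflecting depression induced by the 1 Hz pulses. To measure resonance, space pulses at jittered intervals of about 5 to 10 seconds, randomly interleave static and action trials, and record baselines before and after. If the study has not started, make that change now, particularly as the present schedule also needs safety review as repetitive TMS.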